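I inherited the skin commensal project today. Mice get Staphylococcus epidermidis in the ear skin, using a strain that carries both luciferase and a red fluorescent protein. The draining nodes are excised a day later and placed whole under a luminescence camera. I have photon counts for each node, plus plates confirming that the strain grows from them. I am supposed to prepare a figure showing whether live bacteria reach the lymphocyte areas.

A quick bar chart would credit the interior with light from bacteria on the capsule or in attached lymphatics. The camera cannot separate them. Neither can my plates, where peripheral bacteria could supply hundreds to a thousand colonies. That range is poorly established across species, so I need to see where ours sit.

I'll keep culture for viability and request extra mice for frozen sections, leaving their nodes untrimmed. I'll cut 10 µm sections at several depths and stain with B220, CD3 and DAPI. With N bacteria estimated from plating, imaging a fraction f should show me about N × f, so a low N may mean cutting everything.

The essential job is tiling complete sections at about 40× and logging each intact bacterium under surrounding tissue, capsule or subcapsular sinus, B-cell zone, or T-cell zone. My figure will show those tallies and the lymphoid fraction per mouse. I also need nonfluorescent controls and a reporter check on colonies grown without selection.

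If everything lies around the rim, I can claim only drainage at day one.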